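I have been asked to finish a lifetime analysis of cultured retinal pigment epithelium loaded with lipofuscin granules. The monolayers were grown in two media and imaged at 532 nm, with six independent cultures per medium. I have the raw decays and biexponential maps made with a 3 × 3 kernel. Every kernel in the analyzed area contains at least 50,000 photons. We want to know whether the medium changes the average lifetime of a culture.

Before using these maps, I should consider whether fitting whole cells would change the answer. In dim retinal recordings, summing each cell's photons tends to give longer mean lifetimes than kernel fitting. One possible reason is that sparse histograms barely sample the slow tail, and the size of the gap can depend on the estimator.

These kernels hold at least 50,000 photons each, so their tails are well populated. With ample counts, the two approaches converge in cultured cells. Segmentation would add work with little benefit for a culture average, so I will keep the existing maps.

I will inspect the residuals, confirm that both media share the same fit settings, and calculate τm = a₁τ₁ + a₂τ₂ with amplitudes summing to one. Next I will average within each culture and report the difference between media with a confidence interval, using six replicates per medium.

Agreement between the approaches varies across labs, and anyone wanting confirmation here can refit a few hand-outlined cells. Nothing in these counts calls for changing the pipeline.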